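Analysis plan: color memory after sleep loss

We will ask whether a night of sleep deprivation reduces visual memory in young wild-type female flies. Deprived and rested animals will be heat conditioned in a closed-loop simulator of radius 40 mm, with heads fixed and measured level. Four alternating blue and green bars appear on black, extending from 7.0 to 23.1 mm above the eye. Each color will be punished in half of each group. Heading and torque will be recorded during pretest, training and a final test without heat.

On black backgrounds, patterns at or below the eye's equator can leave even normal flies with almost no memory, which would conceal a treatment effect. Upward head pitch can do the same to raised patterns. Here the bar edges lie at arctan(7.0/40) and arctan(23.1/40), or about +10° and +30°, and the heads are level. The bars are thus already centered at the +20° recommended for color. We will keep the display and carry out a standard two-group analysis.

1. The individual fly will be the unit of analysis. Sample size will be fixed beforehand from the smallest difference of interest, and both groups will be run in interleaved order at matched times of day.
2. An analyst blind to treatment will exclude records with equipment faults or incomplete flight, using criteria written before collection. Exclusions will be reported by group, and no fly will be removed for a low score.
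3. For each phase, we will calculate the preference index as (safe time − punished time)/total time. In unheated phases, quadrants will carry the labels they have during training.
4. The primary outcome will be the index in the final test. We will pool the two balanced color assignments and also plot them separately to reveal any color bias.
5. We will compare deprived and rested flies with a two-sided Mann-Whitney test at the 0.05 level, reporting the difference in medians with a 95% bootstrap confidence interval. Each group's median and interval will also be shown against zero.
6. Pretest preference and training avoidance will be secondary outcomes, since changes in either could point to sensory or motor effects of the treatment.

A lower final index in deprived flies, with comparable secondary outcomes, will be read as reduced memory performance. If the groups do not clearly differ, we will use the confidence interval to state how large an effect remains plausible.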